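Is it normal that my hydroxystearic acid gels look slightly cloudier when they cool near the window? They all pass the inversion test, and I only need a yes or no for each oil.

Yes, that's normal. Hydroxystearic acid gels are networks of tiny crystalline fibres, and how cloudy they look depends on how thick and bundled those fibres grow. A spot by the window is usually colder or warmer than the rest of the bench, which changes the cooling rate, and daylight also shows up haze more readily. If they hold when inverted, score them as a yes.

For any remaining oils, keep the concentration, vial size and fill the same, heat until completely clear, and let them set together away from the window. Invert after a fixed wait, such as overnight, and note the concentration beside each result. There's no need to repeat the ones that have already passed.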